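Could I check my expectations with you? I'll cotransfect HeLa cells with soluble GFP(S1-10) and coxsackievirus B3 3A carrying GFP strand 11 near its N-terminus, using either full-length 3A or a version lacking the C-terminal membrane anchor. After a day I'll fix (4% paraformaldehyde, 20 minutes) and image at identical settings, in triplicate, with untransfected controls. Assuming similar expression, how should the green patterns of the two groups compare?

I'd expect the anchor to decide the pattern. Full-length 3A should hold the reconstituted GFP on membranes, giving cytoplasmic puncta and patches, often near the nucleus and perhaps with some ER-like signal. Without the anchor, it should be largely soluble, and the complex is small enough, at roughly 35 kDa, to enter the nucleus too.

Could either fragment glow by itself, though? That would matter, because free GFP(S1-10) is also soluble and could mimic the truncated protein. But strand 11 is only a short peptide with no chromophore, and GFP(S1-10) is essentially dark until that strand completes the barrel and supplies a glutamate needed for efficient chromophore maturation. Any trace background would be shared by both groups and could not create an anchor-dependent difference. Your untransfected cells cover autofluorescence, and GFP tolerates that fixation well.

So green signal well above background should represent tagged 3A, and the expectation holds: full-length 3A will look punctate and membrane-associated with a relatively dark nucleus, while the truncation will look diffuse throughout the cytoplasm and nucleus.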